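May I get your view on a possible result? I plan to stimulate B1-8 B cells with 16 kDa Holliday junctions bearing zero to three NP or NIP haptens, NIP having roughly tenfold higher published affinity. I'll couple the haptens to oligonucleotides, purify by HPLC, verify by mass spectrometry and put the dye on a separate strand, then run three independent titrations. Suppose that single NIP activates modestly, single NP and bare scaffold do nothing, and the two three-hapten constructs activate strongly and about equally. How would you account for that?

A one-hapten junction holds on through a single binding site, so its occupancy and dwell time depend directly on affinity. With three haptens, it can bridge receptors, and a hapten that lets go is held nearby and readily rebinds.

Might the charged scaffold make the published affinities misleading? It could shift the absolute values, but NP and NIP sit on the same scaffold, so steric and electrostatic penalties should be largely shared. NIP's advantage comes from the hapten's own interactions in the binding pocket. The explanation only needs that ranking to survive, and your result agrees with it. Strong activation by triple NP also shows that conjugated NP can bind, while the silent bare scaffold shows that the response needs hapten.

So I'd read this as affinity mattering for monovalent antigen, and avidity masking the difference for multivalent antigen. Single NIP stays bound long enough to trigger a modest signal, whereas single NP falls below threshold over your dose range. Both trivalent constructs bind stably and cluster receptors well enough to give near-maximal responses.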